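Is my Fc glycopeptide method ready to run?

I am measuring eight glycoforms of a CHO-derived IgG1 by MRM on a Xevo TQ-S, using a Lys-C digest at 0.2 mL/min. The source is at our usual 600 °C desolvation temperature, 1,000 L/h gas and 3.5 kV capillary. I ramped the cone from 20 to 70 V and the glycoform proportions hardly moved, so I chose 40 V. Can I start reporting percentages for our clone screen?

Check for in-source fragmentation first. On this instrument, sialic acid can be lost through settings that control spraying and drying, so a flat cone ramp may simply mean equal damage at every voltage. Sialylated forms would read low and smaller forms high.

At a sialylated glycopeptide's retention time, integrate its area P and the area D in the channel with one fewer sialic acid. Make sure the native smaller form elutes separately, then calculate F = D/(D + P).

Now vary desolvation temperature, gas flow and capillary voltage together in a factorial design with replicated center points, starting around 400 °C, 400 L/h and 3 kV. Expect heat and gas to matter most. Model both F and parent signal, and take the lowest F that leaves enough sensitivity. If F ignores cone and offset, tune those for signal.

Finally, correct remaining response differences against released-glycan HILIC fluorescence and validate on separate samples. The evidence covers one instrument model and one backbone, so only your own F will tell you how much you are losing.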